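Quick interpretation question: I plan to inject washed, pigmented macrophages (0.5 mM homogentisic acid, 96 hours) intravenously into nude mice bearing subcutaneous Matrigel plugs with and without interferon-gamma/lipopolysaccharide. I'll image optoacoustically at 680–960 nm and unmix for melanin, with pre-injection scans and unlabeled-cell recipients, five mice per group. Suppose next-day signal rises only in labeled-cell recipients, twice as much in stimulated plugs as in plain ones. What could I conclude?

Let's ask what melanin unmixing relies on. It was built around natural melanin, whose absorption falls smoothly across the near infrared and is distinguishable from haemoglobin. Homogentisic acid forms a chemically different polymer, but it has a similarly broad, declining spectrum and also turns light into heat. Any mismatch should mostly rescale the signal in both plugs alike.

Could blood imitate it? Inflamed plugs may gain blood or lose oxygenation, and deoxyhaemoglobin can leak into the melanin channel. But our unlabeled-cell recipients have the same stimulated plugs and show no rise, and we've accounted for each plug's baseline. Blood would have to change substantially only in labeled-cell recipients, which is unlikely. Shallow plugs also limit spectral distortion by overlying tissue, so we expect some error in the ratio without losing its direction.

Finally, we're detecting pigment, which can outlast its carrier or pass to host phagocytes. With washed cells and only one day elapsed, delivery by the injected macrophages is the likeliest source. Free pigment would mostly be cleared by the liver and spleen.

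We can conclude that the labeled macrophages are detectable in vivo and accumulate preferentially in the inflamed plugs, giving about twice the pigment signal. That is consistent with roughly twice the recruitment or retention, although an exact ratio of living donor cells would need histology with a donor marker.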